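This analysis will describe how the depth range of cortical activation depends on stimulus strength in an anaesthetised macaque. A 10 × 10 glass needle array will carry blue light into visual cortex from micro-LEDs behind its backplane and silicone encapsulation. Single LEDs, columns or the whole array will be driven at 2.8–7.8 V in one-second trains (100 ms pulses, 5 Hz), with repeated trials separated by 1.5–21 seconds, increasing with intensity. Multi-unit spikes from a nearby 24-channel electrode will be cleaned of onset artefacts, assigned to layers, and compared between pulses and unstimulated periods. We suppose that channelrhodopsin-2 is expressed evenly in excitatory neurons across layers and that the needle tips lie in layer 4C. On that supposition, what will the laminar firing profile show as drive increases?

With channelrhodopsin-2 expressed evenly, the depth of direct activation will be set by where the light exceeds the level needed to drive spikes. The needles deliver light mainly near their tips, and blue light is scattered and absorbed over a few hundred micrometres of cortex. Raising the drive will therefore enlarge the activated volume around the tips. Layer 4C neurons also excite cells in other layers, so stronger stimulation will add synaptically driven firing.

Heat accumulating from the LEDs could in principle alter firing too. To distort the profile, however, it would have to produce a difference between pulses and unstimulated periods. The LEDs sit outside the tissue, behind glass and silicone, both poor conductors of heat. They are lit for only half a second per train, and the strongest trains are followed by up to 21 seconds of cooling, a duty cycle of roughly 2%. Any warmth that builds up over trials will change far too slowly to follow 100 ms pulses and will be shared by the comparison periods. Pulse-locked increases can therefore be read as optogenetic responses.

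For each layer, we will plot the increase in firing against drive, treating single LEDs, columns and the whole array separately. Short latencies near the tips will be consistent with direct activation, and longer ones elsewhere with synaptic recruitment, so the depth range of firing may exceed that of the light. Responses near the tips may level off as the opsin saturates and inhibition is recruited.

At the lowest effective drive, firing should be concentrated in and around layer 4C. As drive increases, that response should strengthen and the profile should broaden into the superficial and deep layers, with the greatest spread when columns or the whole array are lit.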